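Skimming a heated-tobacco method, I would have dismissed the first sticks as conditioning and trusted the later plateau. But nicotine reaches the analyser lower and later with successive sticks, probably because condensate accumulating in the tubing and filter soaks it up. The plateau understates the yield. So equipment meant only to carry a sample can hold material back, and its grip can change during a run.

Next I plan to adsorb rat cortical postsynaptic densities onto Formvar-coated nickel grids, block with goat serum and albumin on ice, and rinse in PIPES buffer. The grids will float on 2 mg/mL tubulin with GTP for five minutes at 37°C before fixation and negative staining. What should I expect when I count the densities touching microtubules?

I too am trusting a carrier to stay passive while its conditions change. Broad surfaces offer many weak contacts, which together can hold passing material. My film corresponds to the tubing and my microtubules to the nicotine, but I image what stays behind, so my error runs upward. Stuck microtubules will touch densities by chance, and I should expect apparent binding to be inflated by an unknown amount.

Starting clean, the tobacco remedy, won't suffice. Formvar blocked only on ice can still hold microtubules at 37°C, possibly because warming uncovers sites, which prewarming in buffer would leave open. Before adding tubulin, I'll block again for 15 minutes at 37°C in 10% goat serum with protease inhibitors at 1:100, then rinse. Sample-free grids treated this way should be nearly bare before I score any contacts.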